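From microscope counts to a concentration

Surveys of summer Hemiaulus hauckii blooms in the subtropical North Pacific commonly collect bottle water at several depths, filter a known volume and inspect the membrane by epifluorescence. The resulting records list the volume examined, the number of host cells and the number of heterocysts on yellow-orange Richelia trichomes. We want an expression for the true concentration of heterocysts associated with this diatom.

A heterocyst enters these records only if it is both present and visible. Let H be hosts per litre, p the fraction occupied, m the mean heterocysts per occupied host, and d the fraction detected. The true concentration is C = H × p × m, whereas the filter yields C × d.

In these blooms Richelia can share the chloroplasts' red fluorescence and be masked by the membrane. Then d approaches zero even when p approaches one, and filtering more water cannot help.

The filter still measures H, but p and m require a preparation that exposes the symbiont. Mount living, gently netted cells from many chains on glass, count them, and lightly crush them to separate their contents. With red emission visible, accept any trichome bearing a terminal heterocyst. If n readable hosts include k positives holding t heterocysts, then p = k/n and m = t/k. Therefore C = H × t/n.

This assumes tow ratios apply at each bottle depth. Because the evidence is regional, check detection locally by comparing filtered, intact and crushed cells.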